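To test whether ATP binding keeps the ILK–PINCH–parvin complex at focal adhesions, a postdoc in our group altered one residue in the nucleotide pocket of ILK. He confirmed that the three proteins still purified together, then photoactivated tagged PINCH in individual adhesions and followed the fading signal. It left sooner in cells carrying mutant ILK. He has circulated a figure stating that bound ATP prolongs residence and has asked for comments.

The standard routine of mutating a pocket, confirming assembly and measuring movement overlooks the complex's contacts with everything around it. Residence at an adhesion depends heavily on anchored partners. A mutation that incidentally weakens binding to kindlin or paxillin could produce this figure even if ATP were irrelevant.

He should capture wild-type and mutant complexes through PINCH, then blot for ILK, parvin and those endogenous partners. The useful quantity is partner signal per recovered complex, compared over several preparations. Isolated partner fragments are a poor substitute because they may omit contact surfaces.

He must also measure ATP binding in his own construct, as a residue's position does not prove that changing it abolishes binding. An independent pocket mutant, checked in the same ways, would strengthen the test.

Should a mutant lose ATP binding, keep its partners and leave at the normal rate, ATP is probably not a major determinant of residence. Should his present mutant lose partners, its rapid exit cannot by itself be assigned to ATP. The claim should wait for these checks.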